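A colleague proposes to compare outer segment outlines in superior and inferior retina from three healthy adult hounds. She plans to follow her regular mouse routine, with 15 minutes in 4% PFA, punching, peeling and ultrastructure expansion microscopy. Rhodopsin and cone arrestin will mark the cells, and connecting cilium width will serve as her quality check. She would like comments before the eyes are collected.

The fixation needs changing. At this duration, dog outer segments emerge from expansion seriously damaged and irregularly distended, yet connecting cilium width is unaffected, so her check would pass spoiled samples. She should hold each eyecup in 4% PFA for 3 hours and 2% PFA for another 24, and only then punch and peel. This improves preservation while retaining approximately fourfold expansion. The damaging step could be dissection or gel processing, and the order guards against either. I recommend proceeding with that revision and judging quality from the outer segments directly.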